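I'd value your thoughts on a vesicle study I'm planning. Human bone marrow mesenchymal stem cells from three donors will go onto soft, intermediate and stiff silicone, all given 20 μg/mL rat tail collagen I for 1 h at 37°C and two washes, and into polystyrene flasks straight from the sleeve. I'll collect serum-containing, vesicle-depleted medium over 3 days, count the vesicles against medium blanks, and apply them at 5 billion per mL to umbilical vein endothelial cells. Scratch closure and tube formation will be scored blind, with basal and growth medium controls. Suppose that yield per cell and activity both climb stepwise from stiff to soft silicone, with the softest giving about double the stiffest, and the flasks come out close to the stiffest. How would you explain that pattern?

Let's imagine we reached the wrong conclusion with every control looking fine, and work backwards. The step a medium blank can't see is contact with silicone. Softer formulations usually contain more free oligomer, which could enter the medium as droplets and be counted as vesicles. To explain a doubling, droplets would have to make up about half the soft preparation. But we dose by particle number, so those endothelial cells would get half as many real vesicles, and activity should fall. We see it rise. We would need the contaminant to promote both migration and tube formation, or the remaining vesicles to be roughly four times as potent. Shedding could contribute to the count, but it is a poor explanation for the whole pattern.

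Next we look at the coating, since the flasks differ from silicone in both chemistry and collagen. That prevents us from treating them as a clean stiffness point, but the main comparison is among three identically coated silicones. Collagen adsorbs readily to hydrophobic silicone, and serum supplies further adhesion proteins. Coating differences would need to be large and graded to produce this series, which would probably show up as poor attachment. The agreement between bare flasks and coated stiff silicone also argues against surface chemistry dominating.

So our likeliest explanation is a real response to substrate mechanics. On softer surfaces, the cells release more vesicles, and the preparations are more angiogenic per particle, with the response levelling off at the stiff end. Reduced adhesion signalling and cytoskeletal tension could alter both release and cargo, although these data don't establish that mechanism. Twice the yield and twice the activity are separate gains, because the dose was matched. We can firm up the yield with medium incubated on cell-free silicone, then test the mechanism by asking whether lowering contractility on stiff silicone mimics the soft result.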